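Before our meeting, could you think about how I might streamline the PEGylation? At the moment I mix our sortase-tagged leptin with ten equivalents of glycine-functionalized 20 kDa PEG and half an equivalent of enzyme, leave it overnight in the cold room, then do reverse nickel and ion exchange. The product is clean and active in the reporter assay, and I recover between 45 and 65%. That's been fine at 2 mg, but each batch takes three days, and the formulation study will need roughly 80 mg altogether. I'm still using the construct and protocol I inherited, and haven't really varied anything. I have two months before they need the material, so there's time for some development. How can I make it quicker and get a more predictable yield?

The biggest saving will come from making two or three large batches, using a short reaction with a measured endpoint. At your present yield you need 125 to 180 mg of leptin and about 2 g of PEG, so secure enough now, with the PEG from one lot.

First check which sortase you inherited. Half an equivalent overnight suggests wild type, and an evolved pentamutant or heptamutant should need only 0.05 to 0.1 equivalents for an hour or two. Screen 50 µL reactions at 50 to 100 µM leptin, comparing five and ten equivalents of PEG, cold and at 20 °C. Include 5 to 10 mM calcium unless the variant is calcium independent, and run gel samples from 15 minutes to overnight.

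Product that peaks and then declines means hydrolysis, so stop earlier. An early plateau suggests equilibrium, so add PEG or dialyze during the reaction to remove the released tag. If it stays slow, check for a spacer before the sortase site. Leptin ends in a disulfide-bonded cysteine, so adding five to ten flexible residues could be worth one recloning.

Stop the reaction with nickel resin and run ion exchange the same day, diluting first and allowing spare capacity because PEG weakens binding. I'd allow three weeks for development, confirm recovery and activity at 10 mg, then scale up and pool.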